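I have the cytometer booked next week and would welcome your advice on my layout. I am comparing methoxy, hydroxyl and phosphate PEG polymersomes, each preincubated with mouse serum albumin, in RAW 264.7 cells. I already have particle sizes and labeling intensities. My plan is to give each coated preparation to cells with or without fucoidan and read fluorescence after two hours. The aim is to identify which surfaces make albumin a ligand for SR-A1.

Add an albumin-free version of every polymersome, both with and without fucoidan. Expect saturating fucoidan to raise uptake of all three when they carry no protein. That increase can offset receptor blockade, so your present layout could make a recognized coat look unrecognized.

Keep washed cells in serum-free medium so the controls stay uncoated. Run a dose series on both versions, reaching 2.5 mg/mL with a 30-minute pretreatment, because weaker doses may miss inhibition. Verify viability and surface SR-A1 there.

For each independent repeat, remove the corresponding cell-only signal and divide the fucoidan median by the vehicle median. Then, surface by surface, test whether coating changes the fucoidan response, using the interaction term on log fluorescence.

Your strongest candidates are surfaces where albumin turns an increase into a decrease. Where it merely flattens the increase, suspect masked blockade. Where both versions increase alike, you have no sign of recognition. Avoid converting these ratios into a percentage of receptor-mediated uptake, since coating might alter the enhancement itself. Follow up candidates with SR-A1 knockdown.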